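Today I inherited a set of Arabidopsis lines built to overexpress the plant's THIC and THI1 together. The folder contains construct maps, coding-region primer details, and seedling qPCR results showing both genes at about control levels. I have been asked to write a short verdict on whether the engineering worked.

These primers see native and introduced copies alike. Native THIC can be repressed through its riboswitch, and THI1 apparently drops without one, so flat totals could conceal a greater than tenfold rise in free thiamin. My verdict for now is that the transgenes may be active and thiamin high. I will keep the lines, assay construct-only transcript regions against a wild-type negative, and measure thiamin and each of its phosphates by LC–MS/MS in matched seedlings. Since evidence for this compensation is indirect, I will also assay native-only untranslated regions.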